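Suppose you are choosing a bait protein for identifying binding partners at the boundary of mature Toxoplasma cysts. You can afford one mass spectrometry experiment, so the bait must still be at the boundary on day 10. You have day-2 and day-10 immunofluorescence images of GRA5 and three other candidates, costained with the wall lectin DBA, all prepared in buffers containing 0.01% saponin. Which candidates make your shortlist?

Most people would discard whichever proteins lose their rim by day 10. Yet continuous saponin can strip GRA5 from mature cysts, so you could reject a good bait. Restain each candidate on fresh coverslips, giving 0.01% saponin for ten minutes and using detergent-free solutions thereafter. Keep continuous-saponin partners at both ages, because pulsed day-2 walls will not stain with DBA. Then rank candidates by the fraction of pulsed day-10 cysts with a rim. A protein that loses its rim only under prolonged detergent stays on your shortlist.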